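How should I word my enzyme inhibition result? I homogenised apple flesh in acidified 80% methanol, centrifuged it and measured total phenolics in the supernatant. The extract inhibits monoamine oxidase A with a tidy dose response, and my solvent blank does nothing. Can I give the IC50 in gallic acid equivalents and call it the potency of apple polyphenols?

Curves like yours come from everything left in solution, which in apple includes substantial thaumatin-like protein. That protein fraction itself inhibits monoamine oxidase A, so your wording could overcredit polyphenols. Run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE and look for a Coomassie band near 33 kDa. If it appears, separate the extract by non-denaturing gel filtration, collecting beyond one column volume because polyphenols stick. Confirm that the polyphenol pools lack the band, remeasure their phenolics, and assay them beside the protein fraction and crude extract, using matched blanks.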